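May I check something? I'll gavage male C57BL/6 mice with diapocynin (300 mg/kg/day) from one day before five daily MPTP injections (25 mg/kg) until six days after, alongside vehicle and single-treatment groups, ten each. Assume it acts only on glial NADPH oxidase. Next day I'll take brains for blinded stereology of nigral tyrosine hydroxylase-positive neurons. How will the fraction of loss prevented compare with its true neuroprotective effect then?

Let me start with the timing. Diapocynin is present before and during MPTP dosing, so I'd ask whether it could weaken the insult itself. MPTP needs monoamine oxidase B to become MPP+, and blocking that step would spare neurons while looking just like neuroprotection. But that requires an action on MPTP handling, and you've stipulated that it acts only on glial NADPH oxidase. Monoamine oxidase B is a separate enzyme that doesn't need NADPH oxidase to work, so both MPTP groups should receive the same MPP+ exposure.

That leaves less glial superoxide and inflammatory damage downstream of the insult, which is the protection you want to measure. Your vehicle group sets the baseline, MPTP alone sets the loss, and diapocynin alone checks for a baseline shift. From the group means, I'd calculate (combined treatment − MPTP alone)/(vehicle − MPTP alone).

Under your assumption, that fraction should match the true protection of tyrosine hydroxylase-positive neurons at that time point, within the sampling error of ten mice per group.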